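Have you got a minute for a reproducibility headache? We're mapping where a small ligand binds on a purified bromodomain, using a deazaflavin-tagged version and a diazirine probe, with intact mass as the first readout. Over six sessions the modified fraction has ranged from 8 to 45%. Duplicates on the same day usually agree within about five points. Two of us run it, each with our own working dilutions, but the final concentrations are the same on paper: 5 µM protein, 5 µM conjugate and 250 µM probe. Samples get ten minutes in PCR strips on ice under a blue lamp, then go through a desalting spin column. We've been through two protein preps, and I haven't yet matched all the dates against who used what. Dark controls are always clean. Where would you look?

I'd look first at the light reaching the samples. Good duplicates with poor agreement between days point to something set once per session, and PCR strips on ice rarely sit at the same height or angle twice. They also sink and collect condensation. Use a chilled metal block at a fixed distance, with marked positions, the same cap arrangement and a consistent lamp warm-up. Measure the power there each session if you can.

Next come the working dilutions. Greasy probes and conjugates can precipitate or stick to plastic, and both can deteriorate in room light, which clean dark controls wouldn't reveal. The conjugate matters especially because, at 1:1 with protein, any shortfall cuts occupancy. Compare both people's solutions by deazaflavin absorbance and LC-MS, then move to shared, single-use DMSO aliquots and matched final DMSO.

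The protein preps are third. They may differ in folded fraction or in leftover DTT, imidazole or glycerol, which can quench the catalyst or consume carbene. Exchange both into the same buffer, spin, remeasure the concentration and compare their thermal shifts with the parent ligand.

Before using more protein, match the six results to operator, prep and stock age. A step change suggests the prep, a split by person suggests dilutions or lamp placement, and a steady decline suggests ageing. Then have one person run both preps against both sets of dilutions, in duplicate under the fixed lamp, while the other repeats one combination. If everything agrees, the old illumination was the likely cause. Add a 2, 5, 10 and 20 minute series to find an exposure near the plateau, where dose matters less, without much oxidation.

If the scatter survives, split one reaction and compare spin desalting with online desalting, since modified protein can be lost preferentially. Reprocess the old spectra with identical settings too, counting +16 and +32 Da satellites consistently. Once it's steady, confirm that excess parent ligand suppresses labelling before mapping sites, because 45% isn't necessarily your most specific result.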